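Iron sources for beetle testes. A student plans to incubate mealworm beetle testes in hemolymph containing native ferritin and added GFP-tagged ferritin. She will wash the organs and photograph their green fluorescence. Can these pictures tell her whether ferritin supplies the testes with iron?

Green signal arises from accumulated tag, which need not track iron. In cultured Drosophila prothoracic glands starved of iron by AGBE knockdown, hemolymph from iron-fed ferritin-GFP larvae eases starvation signs without leaving detectable GFP. Ferritin is the probable carrier there. If beetle testes behave similarly, dark pictures would hide a real supply.

She should therefore measure iron in washed testes incubated with and without the hemolymph mixture. If iron rises, she should try the mixture with ferritin removed, and credit ferritin only if the gain disappears.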